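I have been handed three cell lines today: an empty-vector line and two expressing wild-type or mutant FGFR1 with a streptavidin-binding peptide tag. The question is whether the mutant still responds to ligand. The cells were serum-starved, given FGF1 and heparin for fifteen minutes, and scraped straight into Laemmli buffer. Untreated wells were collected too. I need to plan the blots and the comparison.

Does FGF1 need replacing? It can bind strongly to streptavidin-agarose itself, so for a binding pull-down on that resin I would start with FGF2 and a ligand-plus-empty-beads control. These cells went straight into sample buffer, though. Nothing touched resin, and FGF1 is a suitable stimulus.

I will blot for phospho-FGFR, total FGFR1, phospho-ERK and total ERK, then divide each phosphorylated signal by its total. I will compare treated with untreated wells in each line, using the empty-vector cells to gauge the endogenous response.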